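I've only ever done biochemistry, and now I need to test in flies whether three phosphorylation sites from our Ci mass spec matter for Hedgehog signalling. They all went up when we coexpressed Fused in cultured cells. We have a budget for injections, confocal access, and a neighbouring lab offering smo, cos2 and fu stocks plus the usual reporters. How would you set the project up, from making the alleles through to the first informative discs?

I'd use CRISPR to change all three sites to alanine at endogenous ci, with a wild-type control made the same way. Overexpressed Ci can mask regulatory defects. Add a triple acidic version if affordable, but leave single mutants until you have a phenotype.

Have a company inject guides and donor (roughly 1 kb homology arms and a removable eye marker) into about 300 Cas9 embryos per construct. Keep two independent, sequenced lines of each, and allow four to six months to reach discs. Ask your neighbours to check the crosses, because ci is on the fourth chromosome, which barely recombines and needs its own marked stocks.

Start with each allele over the null ci94, carrying ptc-lacZ, at 25°C. Dissect wandering larvae and stain 10 to 15 wing discs per genotype for beta-galactosidase, full-length Ci (2A1) and Engrailed (4D9), using identical confocal settings. Weaker ptc-lacZ and loss of anterior Engrailed, with Ci still present, would suggest defective activation. Include fu mutant discs to see what full loss looks like, and practise dissecting while you wait.

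Normal discs wouldn't rule the sites out, since Fused sites can be redundant. Next, express activated Fused in smo clones and compare ptc-lacZ induction between alleles, which tests your cell result most directly. Save cos2 for asking whether any defect persists without Ci processing. Without Cos2, activated Fused still stimulates wild-type Ci but can fail to stimulate, or even inhibit, Ci missing some Fused sites. That could overstate your sites' importance in normal signalling, so compare the response with and without Cos2.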